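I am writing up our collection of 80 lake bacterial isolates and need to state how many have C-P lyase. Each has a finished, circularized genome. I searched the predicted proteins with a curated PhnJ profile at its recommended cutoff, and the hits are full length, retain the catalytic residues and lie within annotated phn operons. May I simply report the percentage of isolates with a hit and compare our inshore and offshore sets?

Yes, score each isolate as positive or negative and report that percentage.

The time to worry about phnJ counts is when they come from short environmental reads. A fragment of a few dozen amino acids can resemble PhnJ while belonging to something else, so those counts need corroboration from other required subunits. Your evidence comes from finished genomes. You have examined the entire protein in the organism itself and seen it in its operon, which removes that ambiguity. A separate comparison of subunit abundances is unnecessary.

Divide the number of positive isolates by 80 and multiply by 100, counting an isolate once even if it has two copies. Repeat this for the inshore and offshore sets using their own totals. Give binomial confidence intervals and compare the sets with Fisher's exact test, provided the isolates are independent and are not repeated picks of one clone.

Word the result as the share of your cultured collection with the genetic potential for this pathway, since cultivation does not sample lake bacteria evenly.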